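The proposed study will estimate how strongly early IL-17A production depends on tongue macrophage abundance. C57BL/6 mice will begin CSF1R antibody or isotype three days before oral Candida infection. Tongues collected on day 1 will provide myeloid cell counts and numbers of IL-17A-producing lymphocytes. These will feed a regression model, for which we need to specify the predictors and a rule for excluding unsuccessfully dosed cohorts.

The conventional analysis would exclude cohorts whose macrophage counts stay level, but that would discard successful treatments. Here, blockade depletes Langerin⁺ dendritic cells and leaves no clear deficit in total Langerin⁻ macrophage-like cells. A macrophage-only predictor would also miss that loss.

We will therefore enter three absolute counts from the live CD45⁺CD11c⁺MHCII⁺ gate separately: Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ estimated residents and Langerin⁻Ly6C⁺CCR2⁺ recruits. Each will be referenced to infected isotype controls, and associations will nominate cells for targeted depletion. Cohorts showing Langerin⁺ loss will be retained regardless of their Langerin⁻ totals.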